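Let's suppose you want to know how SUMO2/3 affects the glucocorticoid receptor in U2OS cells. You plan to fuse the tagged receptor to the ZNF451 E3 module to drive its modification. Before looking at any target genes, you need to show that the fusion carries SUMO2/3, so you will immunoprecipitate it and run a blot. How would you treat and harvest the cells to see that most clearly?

Many of you will suggest MG132, because SUMO chains can mark a protein for destruction. But put the same module on p53 in HEK293 cells, and MG132 lowers the SUMO2/3 signal you pull down from cleared lysate. Perhaps free SUMO runs short, or perhaps ubiquitin competes for the same lysine. Whether our receptor behaves that way is an open question, and proteasome inhibitors have a mixed record between laboratories. You have to measure it.

So draw a two-by-two grid. The columns are vehicle and MG132. The rows are standard lysis and hot SDS lysis, because spinning down a standard lysate throws away anything insoluble. Dilute the SDS, immunoprecipitate all four samples, and write in each box the SUMO2/3 signal divided by the tag signal.

Now read across. If the drug raises the number, use the drug. If it lowers the number only in the standard row, change to hot SDS. If it lowers both, or makes no difference, harvest your receptor without MG132.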